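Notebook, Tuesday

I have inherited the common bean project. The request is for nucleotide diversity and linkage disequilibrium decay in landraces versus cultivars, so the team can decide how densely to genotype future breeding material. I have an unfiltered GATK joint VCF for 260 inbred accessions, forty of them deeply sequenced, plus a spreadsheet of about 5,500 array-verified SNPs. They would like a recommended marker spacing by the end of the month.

The spacing depends on the decay curve, and false SNPs tend to make decay look faster. Careless filtering could have me recommending markers nobody needs.

I could use the spreadsheet for variant quality score recalibration (VQSR). But what does "verified" buy me? Those sites are polymorphic, yet our reads there might be awful, and our annotations are all the model sees. It would learn from the awful ones too. At 99.9% sensitivity it could abandon just five or six truth sites, so the remaining bad ones would drag the cutoff into the noise. Adding better training sites would leave that obligation standing. I need to prune the list itself.

I'll fetch the annotated marker records from the raw VCF and throw out anything with QD < 2, FS > 60, MQ < 40 or SOR > 3, looking at the distributions first and counting survivors afterward. Those go into VariantRecalibrator as training and truth alike. Taking 95% confidence, my prior is −10 log10(0.05), roughly 13.

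The callset itself goes in raw. I'll start with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then apply the 99.9% tranche.

The case for pruning rests on thin, indirect evidence, so I want my own check. I'll also generate a hard-filtered version and a VQSR version from the unpruned spreadsheet, and strip out the three-way overlap, which would swamp any contrast. My yardstick will be the forty deep accessions, restricted to hard-filtered SNPs with nothing missing, a minor allele count of at least two and heterozygosity no higher than 20%. It isn't independent truth, but good leftover SNPs should echo its principal component clusters and come near its decay curve.

If mine give fuzzy clusters or a steeper curve, I'll try a tighter tranche. Only then will I calculate diversity and spacing.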